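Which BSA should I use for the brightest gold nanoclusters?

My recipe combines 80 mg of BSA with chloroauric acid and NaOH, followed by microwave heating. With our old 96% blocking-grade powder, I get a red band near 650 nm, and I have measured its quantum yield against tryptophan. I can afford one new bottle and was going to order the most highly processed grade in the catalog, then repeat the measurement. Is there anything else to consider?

A quick comparison could convince you that every kind of cleanup helps. Premium grades are often both purer and defatted, and those changes pull in opposite directions. Moving from 96% to at least 98% protein gives the largest benefit, while removing bound fatty acids costs a little brightness. Easier unfolding hardly helps defatted BSA, because hot alkali unfolds both forms similarly.

To use the powder straight from the bottle, order ≥98% BSA that has not been defatted.

For maximum yield, order ≥98% defatted BSA and add six equivalents of palmitic acid. Your batch needs 6 × 80 × 256/66,400 = 1.85 mg, or about 123 µL of a 15 mg/mL solution in ethanol. Expect an improvement of about a quarter over defatted protein alone, whether you add it before or right after synthesis.

The evidence is narrow, so try 0, 1, 2 and 6 equivalents on portions of one fresh batch, matching ethanol and age. If you only need a visible glow, either ≥98% grade will do.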